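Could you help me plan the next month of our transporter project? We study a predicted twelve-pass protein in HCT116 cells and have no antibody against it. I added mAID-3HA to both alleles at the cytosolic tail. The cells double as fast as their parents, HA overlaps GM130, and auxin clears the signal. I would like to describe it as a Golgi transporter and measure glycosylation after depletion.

Hold the Golgi assignment until you have a 3HA-only knock-in. A degron can strand most of a transporter along its delivery route while a small delivered pool may sustain growth. How often this happens in human cells is unknown, so test yours.

Reuse your parental cells, guide, arms, linker and untranslated region. Stain both lines together without auxin, using GM130, endoplasmic reticulum and other organelle markers. If they differ, provisionally follow 3HA and verify with another tag position. Then use the degron for depletion, backed by degron-free rescue and an independent knockdown.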